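A cell biologist would naturally assume that if lipid fails to pass between cells separated by a porous membrane, the cells need to touch. But unfiltered medium from the donors can sometimes deliver it. The membrane possibly holds back large carriers.

Someone purifying sputum RNA likewise trusts a column to remove DNA. Bacterial DNA persists anyway, probably inside unbroken bacteria, unless the sample is first beaten with small beads. The mechanisms differ, but both procedures assume a meeting that a barrier may prevent.

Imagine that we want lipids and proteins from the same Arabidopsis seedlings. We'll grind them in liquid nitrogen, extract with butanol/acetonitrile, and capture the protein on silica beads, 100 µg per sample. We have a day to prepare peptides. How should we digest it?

Notice that our substrate is a packed solid, and what stays buried goes uncounted. Trypsin is the traveller here, and the aggregate may be its obstacle, so we risk overlooking proteins that are present. Grinding can't help, because this obstacle forms afterwards.

In cultured cells, rapid trypsin at 60 °C yields about a quarter more proteins than standard trypsin overnight at room temperature. The overnight digest nevertheless misses fewer cleavages, since only released peptides get scored. So try heat-stable trypsin in rapid buffer at 1:25, shaking at 60 °C for an hour. To learn whether seedlings benefit too, run both methods in quadruplicate and compare identifications and coverage first.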